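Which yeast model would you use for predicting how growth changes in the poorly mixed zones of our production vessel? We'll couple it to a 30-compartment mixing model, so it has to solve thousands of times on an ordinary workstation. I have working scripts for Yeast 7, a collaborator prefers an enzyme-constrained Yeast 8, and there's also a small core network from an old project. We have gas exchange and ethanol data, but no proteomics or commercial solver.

I'd use the core network, provided it covers respiration, ethanol production and reuse, and glycerol formation. It should solve in milliseconds with HiGHS or GLPK, and your data can't constrain much more.

1. Add saturating glucose and oxygen uptake kinetics, plus a respiration cap so that sugar-rich zones make ethanol.
2. Fit these and maintenance to your gas and ethanol data, holding one run back for validation.
3. Precompute a glucose, oxygen and ethanol grid and interpolate during mixing simulations, spot-checking against Yeast 7.

If the core network needs major repairs, build that grid with Yeast 7. For either use of Yeast 7, first set the bounds of r_1117 to (0, 0), since this unsupported mitochondrial aspartate transport allows a loop that inflates growth in sugar-rich, oxygen-poor zones. Enzyme-constrained Yeast 8 works without proteomics and is better for exploring enzyme changes. All three assume instant adaptation, so treat growth predictions during brief exposures cautiously.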